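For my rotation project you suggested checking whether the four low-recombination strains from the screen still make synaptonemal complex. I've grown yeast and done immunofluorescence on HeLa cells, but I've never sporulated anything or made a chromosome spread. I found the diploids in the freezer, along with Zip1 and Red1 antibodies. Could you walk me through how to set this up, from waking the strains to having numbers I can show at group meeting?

I'd do a time course and stain spreads for Zip1 (synapsis) and Red1 (axes). Practise on wild type first, and check the background, since these timings are for SK1. BR strains need roughly 15 to 24 hours.

1. Streak the four diploids, wild type and ideally a zip1 or spo11 null on YPG to exclude petites, then on YPD for two days at 30°C.
2. Grow colonies in YPD for 24 hours. Dilute to OD600 0.2 in YPA and shake for 13 to 14 hours.
3. Wash and resuspend at OD600 2 in 1% potassium acetate with required supplements. Shake hard at 30°C in flasks ten times the culture volume.
4. Take 5 mL at 3, 4, 5, 6 and 8 hours. Fix a little in ethanol for DAPI scoring of divisions, and check asci at 24 hours.
5. Digest the rest in buffered 1 M sorbitol with 10 mM DTT and about 0.1 mg/mL Zymolyase 100T for 15 to 30 minutes at 30°C. Stop when most cells in a test drop burst in water, as digestion is the step that usually goes wrong.
6. Wash gently and resuspend in about 200 µL cold MES-sorbitol. On a clean slide, add 20 µL cells, 40 µL 4% paraformaldehyde with 3.4% sucrose, 80 µL 1% Lipsol, then 80 µL fixative. Spread with a glass rod and dry overnight in the hood.
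7. Rinse in 0.2% Photo-Flo, block and stain as for HeLa, starting with primaries at 1:200 overnight at 4°C. Check that their host species differ, or use separate slides.
8. Image at 100× and score 100 Red1-positive nuclei per sample blind as having no, dotty, partial or full Zip1. Count polycomplexes (bright aggregates) separately. Red1 marks prophase nuclei. If they are scarce, scan more spreads rather than enriching them with an ndt80Δ arrest, since a long hold in prophase can let mutants with few DNA breaks synapse far better than they normally would.

For group meeting, plot those percentages against time with example images, ideally from three independent cultures. If a mutant looks poor, add later samples to distinguish slow synapsis from none.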